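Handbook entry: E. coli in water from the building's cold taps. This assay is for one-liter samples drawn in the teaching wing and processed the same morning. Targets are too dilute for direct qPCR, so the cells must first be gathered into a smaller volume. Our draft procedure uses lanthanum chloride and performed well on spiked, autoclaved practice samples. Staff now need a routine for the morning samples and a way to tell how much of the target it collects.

The essential addition to the draft is bicarbonate. Lanthanum alone can work after autoclaving yet give no enrichment in fresh tap water.

1. **Dissolve 1.68 g of sodium bicarbonate in each liter first.** This gives 20 mM and greatly improves capture, probably by supplying alkalinity, although that explanation is unproven. Adjusting pH between 7 and 9 is no substitute. Doses below 10 mM are untested.
2. **Add 2 mL of 100 mM lanthanum chloride.** The resulting 0.2 mM forms the flocs that carry cells down.
3. **Mix for 20 minutes, then leave for 60.** Cells need time to meet the flocs and settle with them.
4. **Draw off the top 900 mL gently and save some.** This aliquot reveals what escaped.
5. **Homogenize the remainder before extraction.** Otherwise, your subsample will not represent it.
6. **Before routine use, run spiked replicates of non-autoclaved water with 0, 10 and 20 mM added bicarbonate.** The method rests on limited evidence, and visible flocs do not prove capture.
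7. **Measure DNA concentration (C) and volume (V) in both phases.** Efficiency (%) is 100 × C_floc × V_floc / (C_floc × V_floc + C_supernatant × V_supernatant). Aim above 60%. About 10% means failure, since keeping a tenth of an untreated bottle achieves that.
8. **If either phase is negative, repeat at 10⁶-10⁷ CFU per liter.** A nondetect leaves efficiency undetermined. Good capture of a large spike does not guarantee detection of sparse cells.
9. **Compare with a directly extracted spike before reporting cell numbers.** The phase ratio omits extraction losses. Capture also varies by species, so each new target needs its own factor.
10. **If capture stays poor, filter or centrifuge instead.** Use ultrafiltration for large volumes, and recheck performance whenever the supply or sample size changes.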